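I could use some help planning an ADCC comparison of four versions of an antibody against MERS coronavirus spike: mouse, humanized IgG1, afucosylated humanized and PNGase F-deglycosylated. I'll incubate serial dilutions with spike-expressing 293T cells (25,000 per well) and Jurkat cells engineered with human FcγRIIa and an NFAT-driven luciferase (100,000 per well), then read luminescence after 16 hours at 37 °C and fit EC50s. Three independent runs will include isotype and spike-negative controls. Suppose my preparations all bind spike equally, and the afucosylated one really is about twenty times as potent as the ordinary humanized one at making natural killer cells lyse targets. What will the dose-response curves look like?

Your reporter carries FcγRIIa, whereas natural killer cells kill through FcγRIIIa. Removing core fucose strengthens binding to FcγRIIIa because it allows a closer contact with that receptor's glycan at Asn162. FcγRIIa lacks this glycan and is largely indifferent to fucosylation, so the twentyfold advantage will not appear in your assay.

With equal spike binding, the ordinary and afucosylated humanized antibodies should give nearly overlapping sigmoidal curves, with similar plateaus and EC50s probably within roughly twofold. The fully deglycosylated antibody should be flat or greatly weakened, because FcγRIIa binding still depends on the Fc glycan. The mouse curve will depend on subclass and receptor allele: mouse IgG1 engages the R131 form much better than H131, while IgG2a can engage both. Isotype and spike-negative controls should stay near baseline.

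The experiment could thus look technically excellent across all three runs and still lead you to conclude, wrongly, that afucosylation does nothing for ADCC. What it actually measures is signalling through a receptor associated mainly with phagocytosis.

Switch to Jurkat reporters expressing FcγRIIIa, noting whether they carry V158 or F158. There, the afucosylated curve should move substantially to the left, possibly with a higher plateau, although the shift need not be exactly twentyfold. Confirm lysis with primary natural killer cells, and keep the FcγRIIa line only if you also want a surrogate for phagocytic activity.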